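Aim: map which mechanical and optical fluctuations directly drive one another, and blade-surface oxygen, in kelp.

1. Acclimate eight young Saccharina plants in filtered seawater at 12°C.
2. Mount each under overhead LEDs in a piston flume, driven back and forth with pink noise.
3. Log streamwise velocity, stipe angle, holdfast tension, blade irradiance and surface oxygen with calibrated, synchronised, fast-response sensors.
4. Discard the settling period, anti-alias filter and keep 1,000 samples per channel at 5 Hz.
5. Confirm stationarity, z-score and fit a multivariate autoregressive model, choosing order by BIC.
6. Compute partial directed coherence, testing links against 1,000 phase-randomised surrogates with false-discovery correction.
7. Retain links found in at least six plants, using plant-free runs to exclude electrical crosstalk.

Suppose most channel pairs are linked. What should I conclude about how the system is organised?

Several things could fill this network with links. Electrical crosstalk is covered by the plant-free runs, and synchronised, fast sensors limit artificial delays. A shared piston drive is not automatically a problem either, because you include velocity in the model. The 200-second record is short for slow oxygen responses, but that would mainly hide links.

The harder issue is that partial directed coherence separates direct from indirect influence only when a linear model captures the dependencies. That suits small fluctuations around a steady state, but your kelp flops back and forth in reversing flow. Drag varies nonlinearly with speed, stipe angle saturates as the plant streams out, and tension rises on both strokes. Irradiance depends on blade orientation and folding, while flow in either direction thins the oxygen boundary layer. Signed velocity can therefore drive tension and oxygen strongly while predicting neither well in a linear fit.

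Other channels then stand in for the missing terms. Tension, for example, reports flow speed regardless of direction, so it could appear to drive oxygen directly even if it had no effect on it. A sparse physical chain could thus produce a dense map, with some real links missing, though studies disagree on how readily nonlinear coupling has this effect.

Your checks would not catch this. A nonlinear system can be stationary, and BIC only chooses among the linear models offered. Independently phase-randomised surrogates test against unrelated signals, so these proxy links can pass, even after false-discovery correction. Because all eight plants share the same mechanics, the same false links could easily recur in six.

I would conclude only that the variables are interdependent, and I am fairly sure that reading the map as dense direct coupling carries a high risk of error. Before interpreting individual links, simulate a sparse system with realistic drag, bending and oxygen exchange, driven by your recorded velocity, and see whether the pipeline invents connections. Then reanalyse with a nonlinear conditional model that includes flow speed, retaining only links that improve prediction of held-out data.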